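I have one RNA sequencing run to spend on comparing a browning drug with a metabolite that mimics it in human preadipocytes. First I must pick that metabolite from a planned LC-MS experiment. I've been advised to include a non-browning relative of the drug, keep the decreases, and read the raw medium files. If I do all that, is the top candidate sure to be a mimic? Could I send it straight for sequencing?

No, it isn't sure. The agreement between drug specificity and activity rests on one metabolite in one preadipocyte strain, so use it to decide what to test first.

Do follow the advice. In cultured human preadipocytes, a metabolite can diminish inside treated cells, build up in the medium below the usual intensity threshold, and reproduce browning when added. A list of intracellular increases would miss it, and you could spend your sequencing run on a bystander.

Profile cells and medium at baseline and after 24 hours with vehicle, drug or relative, using six biological replicates. Control the false discovery rate and exclude medium ingredients and medium-only effects. Favor metabolites shifted either way by your drug and not its relative (Tukey test, p < 0.05), and look them up in the raw medium files.

Then titrate each onto cells. A mimic will raise browning above vehicle, as your drug does, at a dose that preserves viability. Sequence the first candidate that does so, at that dose, alongside drug and vehicle.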